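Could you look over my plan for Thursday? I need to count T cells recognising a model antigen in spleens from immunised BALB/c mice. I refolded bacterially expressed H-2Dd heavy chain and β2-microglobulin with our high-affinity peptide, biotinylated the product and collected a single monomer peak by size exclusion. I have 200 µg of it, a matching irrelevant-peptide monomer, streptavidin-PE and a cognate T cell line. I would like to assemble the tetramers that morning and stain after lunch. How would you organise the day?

Your schedule will work. H-2Dd needs an extra night when it starts as an empty molecule held by the chaperone TAPBPR. In that format, even a tight-binding peptide leaves chaperone attached after an hour, washing cannot strip it off, and half-maximal staining takes around 2.5 times more reagent. The remedy there is tenfold excess peptide overnight at 4 °C, followed by a gel confirming that TAPBPR has gone.

You folded your monomers around the peptide, so their grooves are already occupied and there is no chaperone to displace. Assemble them normally.

1. Calculate enough streptavidin-PE to give one streptavidin per four biotinylated monomers.
2. Add it in ten equal portions about ten minutes apart, keeping the tube cold and dark. Treat the irrelevant-peptide monomer identically.
3. Titrate both reagents on your T cell line, and choose a concentration that separates them clearly.
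4. Stain the splenocytes that afternoon, including a viability dye and antibodies against CD3 and CD8.
5. Report the tetramer-positive fraction of live CD8 T cells, using the irrelevant tetramer to judge background.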